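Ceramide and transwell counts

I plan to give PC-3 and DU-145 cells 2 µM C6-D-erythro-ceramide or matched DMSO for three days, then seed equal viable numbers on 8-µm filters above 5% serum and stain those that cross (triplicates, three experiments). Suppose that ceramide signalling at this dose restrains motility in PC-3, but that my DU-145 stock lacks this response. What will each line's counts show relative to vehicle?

Your stain reports how many cells end up beneath the filter, which depends on survival, attachment and division as well as movement. Ceramide can cause apoptosis or growth arrest, so it could lower counts even in a line with no motility response. However, 2 µM is a low dose, with substantial killing usually requiring roughly 10 µM or more in serum-containing medium. Seeding equal viable numbers also removes any difference accumulated over the three days. To mimic a halving of migration, half the apparently healthy cells would have to die or fail to attach, or controls would need a full extra doubling. Neither is likely during a typical overnight assay.

The effect could also fade once ceramide is removed. Changes built up over three days are unlikely to vanish immediately, though, and cells that start slowly still accumulate fewer crossings, so recovery would more probably shrink the difference than erase it.

Under your supposition, treated PC-3 should give fewer stained cells than their vehicle controls, while treated DU-145 should stay near 100% of theirs. Compare each line with its own DMSO control, since baseline migration will differ.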